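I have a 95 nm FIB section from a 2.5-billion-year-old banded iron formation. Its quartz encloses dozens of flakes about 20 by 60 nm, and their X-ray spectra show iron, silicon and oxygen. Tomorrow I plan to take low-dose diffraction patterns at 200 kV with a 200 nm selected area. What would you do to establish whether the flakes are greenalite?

Spend some dose destroying the quartz lattice first. It amorphizes faster than greenalite, whereas low-dose work preserves its overwhelming reflections and the double diffraction they cause.

Practice on a flake you can lose, since no dose threshold is established. Take a starting pattern, then expose the entire selected area at normal imaging brightness, condensing slowly if needed but never fully. Stop when the quartz spots dissolve into a halo and the flake's spots remain unmoved.

Now record flakes edge-on. Look for the roughly 23 Å superlattice as well as the 7.2 Å basal repeat, which related silicates share.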